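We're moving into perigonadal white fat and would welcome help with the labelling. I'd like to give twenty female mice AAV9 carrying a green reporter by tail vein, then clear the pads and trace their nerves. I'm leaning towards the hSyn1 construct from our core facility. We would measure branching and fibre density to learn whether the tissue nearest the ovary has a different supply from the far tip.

Most people would start with hSyn1 to keep adipocytes dark, then add a GFP antibody if the nerves looked scarce. In inguinal fat, however, systemic AAV9-hSyn1 can miss axons containing tyrosine hydroxylase (TH) or CGRP, and the antibody does not recover them. Whether that extends to perigonadal fat is unknown, and labs differ in what they see, so test your core's vector before injecting all twenty mice.

Give it to a few females at the planned dose and route, and include a saline animal for autofluorescence. After your planned expression period, stain tissue from both ends of the pad for GFP, TH and CGRP. Find the marker-positive axons first, then ask whether they are green. This separates a region with few nerves from one whose nerves went unlabelled.

Keep hSyn1 if it covers both classes. If it doesn't, try EF1α, which reaches both in inguinal fat, holding capsid, reporter, dose and route constant. Should both fail, examine the injection, titre and capsid. If EF1α labels the missing fibres, accept its extra background and use it for the cohort.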